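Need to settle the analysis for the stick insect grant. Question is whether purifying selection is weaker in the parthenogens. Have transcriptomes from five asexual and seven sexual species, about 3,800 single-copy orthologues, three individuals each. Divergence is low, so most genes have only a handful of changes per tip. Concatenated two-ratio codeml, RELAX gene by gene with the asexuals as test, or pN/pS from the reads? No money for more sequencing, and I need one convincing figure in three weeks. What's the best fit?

Go with the concatenated codeml branch model. Pooling 3,800 genes overcomes the low counts and fits comfortably into three weeks. RELAX gene by gene would have almost no power with so few changes.

- Align by codon, mask poorly aligned stretches and remove likely paralogues or mismatched isoforms, because a few errors can outweigh real substitutions at this divergence. Treat heterozygous sites consistently across species.
- Compare one ratio against two (model = 2, NSsites = 0, CodonFreq = 2), using a couple of starting omegas. Then give internal branches their own ratio and test asexual tips against sexual tips. Report that contrast, since tips carry unpurged deleterious variants that can inflate omega regardless of reproductive mode.
- Estimate omega for each tip, with intervals from bootstrapping genes. A quick way is to resample the per-gene substitution and site counts 1,000 times and sum them before taking ratios. Avoid averaging per-gene omegas, which explode when dS is near zero.

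For the figure, plot each asexual beside its closest sexual relative, joined by a line, with 95% intervals. Independent origins of parthenogenesis are your real replicates, so consistency across pairs will persuade reviewers more than a tiny likelihood ratio p-value. If there are five independent pairs and all go the predicted way, a one-sided sign test gives p = 0.03.

I would keep pN/pS as the fallback or a proposed aim. It becomes the better measure if the transitions are so recent that most of each asexual branch was actually sexual, because polymorphism responds sooner than divergence. Three individuals per species can support a pooled estimate, but parthenogens may have very few variable sites, and hybrid origin, polyploidy or allele-specific expression can distort it. If you already have reliable genotype calls, add it as a second panel.

Run a few hundred genes through to the finished plot in the first week, so labelling and filtering problems surface early.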